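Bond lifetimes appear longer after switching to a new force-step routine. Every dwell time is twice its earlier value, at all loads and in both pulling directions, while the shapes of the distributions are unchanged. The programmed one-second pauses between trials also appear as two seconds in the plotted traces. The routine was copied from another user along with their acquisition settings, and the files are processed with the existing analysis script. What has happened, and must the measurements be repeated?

Your time axis is almost certainly scaled wrongly, since the programmed pauses doubled too. Most likely the copied settings sample twice as fast as your script assumes, so you shouldn't need to repeat anything.

1. Compare the sampling rate in a raw file's header with the script's value, including any downsampling. If they agree, time the pauses on the instrument to check that they really last one second.
2. Make the script read the rate from each file, then reprocess the raw data. This is safer than halving the lifetimes, because filters and event thresholds defined in samples also change.
3. Confirm that pauses return to one second and lifetimes match your earlier values.

Recalculate any power-spectrum calibration that used the wrong rate, since that would affect your forces too.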